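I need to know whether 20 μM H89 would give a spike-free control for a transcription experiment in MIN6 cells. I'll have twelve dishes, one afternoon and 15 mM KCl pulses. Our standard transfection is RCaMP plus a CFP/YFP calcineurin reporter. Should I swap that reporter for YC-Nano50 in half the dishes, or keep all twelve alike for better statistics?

Your decision hangs on a negative reading, so ask how small a signal the method could find. Replication reduces scatter, but does little for a response that barely enters the instrument's range. Every repeat can agree on the same false zero.

Twelve RCaMP dishes could persuade you that the control is spike-free, and you would then misread any remaining transcription as independent of spikes. Under H89, RCaMP can be flat in KCl-pulsed MIN6 cells whose spikes persist. This probably reflects its Kd, near 1 μM in early versions, against about 50 nM for YC-Nano50.

Split the dishes. Keep RCaMP in all of them to distinguish larger rises, and make it a true swap, since YC-Nano50 and the calcineurin reporter share fluorophores. Run each set with and without H89, present from before the first pulse and through every washout. Check that both indicators catch all untreated pulses, then judge both conditions by YC-Nano50. If its ratio rises and falls with each pulse under H89, by more than with buffer alone, you need a different spike-free control.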